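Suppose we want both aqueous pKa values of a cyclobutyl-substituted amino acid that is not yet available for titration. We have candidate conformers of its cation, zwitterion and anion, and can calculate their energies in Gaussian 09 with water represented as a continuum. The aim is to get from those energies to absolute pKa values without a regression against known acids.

Begin with HA + H2O → A⁻ + H3O⁺. At 298 K, RT ln 10 is 1.364 kcal/mol, so with all species at 1 M, −log K = ΔG/1.364. Since Ka = K[H2O] and water is 55.3 M,

pKa = ΔG/1.364 − 1.74.

Thus an uncancelled error below 3 kcal/mol can move the answer two units.

Now consider where the solvation energy comes from. The model encloses the solute in a cavity and represents the solvent by surface charges. D-PCM obtains these from the electric field at the surface. By Gauss's law, their total reflects only the enclosed charge. But some electron density lies outside, particularly in anions and zwitterions, so the discrepancy changes on deprotonation and survives in ΔG.

It follows that D-PCM needs explicit compensation. The customary IEF-PCM handles leakage implicitly, yet with UAKS cavities it can overshoot by around two pKa units. Compensated D-PCM typically trims the error by half a unit to a unit, while uncompensated D-PCM offers no gain. That ranking is empirical, rests on amino acids alone and does not hold once an offset is fitted.

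To obtain each G, optimize the lowest conformer in solution, say with IEF-PCM/6-31+G*. Add its thermal correction to a single point from `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, reading in `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The output must show compensation along with cavitation, dispersion and repulsion. Because the radii are empirical and probably work best near their calibration conditions, retain this cavity and moderate basis.

Cancellation also requires water and hydronium to come from this same procedure. Subtract reactants from products and apply the formula to each deprotonation.

Finally, autoionization consumes two waters, giving pKw = ΔG/1.364 − 3.48. A correct setup should yield about 15–16. Follow that check with signed errors by group for familiar amino acids to distinguish bias from scatter.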